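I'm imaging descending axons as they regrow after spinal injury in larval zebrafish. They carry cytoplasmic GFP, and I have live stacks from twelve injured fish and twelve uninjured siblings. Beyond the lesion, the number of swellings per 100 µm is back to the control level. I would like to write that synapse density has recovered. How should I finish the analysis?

At present you can say that swelling density has recovered. A regrowing axon could bulge around mitochondria without making contacts, or make contacts without bulging, so equal counts can conceal unequal synapse densities. Filtering by size won't settle it.

Because your claim depends on this, calibrate injured and control fish separately. Image them live as before, fix promptly, and locate those same axons by volume electron microscopy. In each group, score the fraction of live-imaged swellings bearing synapses, p. Then examine the stretches between them to establish the fraction of all presynaptic sites that imaging found, s.

Compare the groups on p × count / (s × length), with intervals that include uncertainty in p and s and resampling of fish.

Don't substitute values from fixed mouse cortex. They vary between labs for unresolved reasons, and only your own check will show how large either error is in living fish.

Without that check, present the raw densities and a sensitivity range, letting your stated p and s differ between groups. Explain that synaptic recovery remains to be confirmed.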